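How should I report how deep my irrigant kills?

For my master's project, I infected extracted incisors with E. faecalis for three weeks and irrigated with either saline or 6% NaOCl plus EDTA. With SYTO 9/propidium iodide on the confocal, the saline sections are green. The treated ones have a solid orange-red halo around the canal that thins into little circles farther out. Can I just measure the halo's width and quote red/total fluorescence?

That halo may be stained dentin. Bacteria occupy the tubules, so solid color between tubules, giving way to hollow circles, points to the matrix. Hypochlorite, aided by EDTA, erodes dentin and probably makes it trap dye. The resulting fade imitates killing and can push red/total too high. Your green saline sections cannot rule this out, because they were never damaged that way.

Not every lab has reported this, so test it directly. Take incisors that were never infected, apply your exact NaOCl/EDTA sequence, and image the same depths and levels without touching the settings. Any halo there is background. Also check whether you used bleach for storage or shaping. If so, remake the specimens with saline, brief sonic activation of 17% EDTA and an ultrapure water rinse.

Next, zoom in and count only red bacteria within tubules, using criteria that leave the uninfected teeth essentially blank. Outline that region and subtract the canal area. Alongside it, give the share of readable sectors, from 16 equal wedges, with green survivors in the region reached. Treat both numbers as exploratory. If cells and matrix look alike, say the images are confounded and use colony counts.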